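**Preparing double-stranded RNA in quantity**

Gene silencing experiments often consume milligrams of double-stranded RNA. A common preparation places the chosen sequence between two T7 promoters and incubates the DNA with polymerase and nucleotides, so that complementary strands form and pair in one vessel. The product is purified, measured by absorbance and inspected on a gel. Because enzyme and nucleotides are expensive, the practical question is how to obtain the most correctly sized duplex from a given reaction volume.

Promoter direction has the largest effect. Convergent promoters share one target, and their opposing polymerases are thought to impede each other. Divergent promoters, each transcribing its own copy, typically make several times more duplex in vitro.

Arrange the insert as terminators, target, leftward promoter, a spacer of about 225 bp, rightward promoter, target and terminators. The targets must be direct repeats, or only one strand is made. Use three tandem terminators at each end, oriented to stop outward transcription.

After linearizing the backbone, transcribe 250 fmol per 20 µL for two hours at 37°C. Apply DNase and RNase T1 before purification. Once their single-stranded tails are trimmed, terminated transcripts give fewer apparent multimers than run-off transcripts. The purified mass in micrograms equals A260 × 46.5 × dilution factor × volume (mL). Base production on the full-length portion seen on a native gel.

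The advantage rests on limited evidence, so compare both layouts in a pilot. It does not carry over generally to E. coli, where convergent promoters do better at about 400 bp and above.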